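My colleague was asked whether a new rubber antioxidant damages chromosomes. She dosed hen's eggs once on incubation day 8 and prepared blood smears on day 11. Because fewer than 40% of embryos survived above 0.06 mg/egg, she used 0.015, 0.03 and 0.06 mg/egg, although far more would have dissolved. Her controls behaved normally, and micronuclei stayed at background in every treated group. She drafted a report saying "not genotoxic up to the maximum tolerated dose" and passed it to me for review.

She started with the right schedule, but her conclusion is premature. When strong toxicity holds the dose below 1 mg/egg, day-8 embryos may die at amounts too small to induce micronuclei. Benzo[a]pyrene escapes detection in this way, and normal controls cannot rule it out. She should retest with a single application on day 9, when embryos may withstand roughly two to ten times as much.

1. She should first find the dose limit afresh on day 9, extending the range past 0.6 mg/egg as solubility permits and requiring at least 40% viability. This step matters most, because her original doses would leave any added tolerance unused.
2. The main experiment needs three or more doses reaching that limit, plus solvent and positive controls. Toxic doses should get up to 18 eggs so that enough survive.
3. Blood is still collected on day 11. She should score 1,000 erythrocytes in each of six viable eggs per group.
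4. Every count x becomes √x + √(x+1) before averaging. For a valid run, the solvent mean must be no higher than its historical mean plus two standard deviations. The positive control must reach its own historical mean minus two standard deviations.
5. She should flag any mean above the historical solvent mean plus four standard deviations, or a significant one-sided umbrella Williams test (P < 0.05). A positive call also requires an increase that exceeds the historical range and is dose-dependent or reproducible.

Dosing on days 8, 9 and 10 is no substitute. It can deliver more in total, but it has not been shown to improve detection.

Support for day 9 comes from few compounds, and the greater tolerance is unexplained, so day 8 remains her default for unknowns. Her new range-finding will show whether this antioxidant can actually be given at higher doses. The report should wait for the retest.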